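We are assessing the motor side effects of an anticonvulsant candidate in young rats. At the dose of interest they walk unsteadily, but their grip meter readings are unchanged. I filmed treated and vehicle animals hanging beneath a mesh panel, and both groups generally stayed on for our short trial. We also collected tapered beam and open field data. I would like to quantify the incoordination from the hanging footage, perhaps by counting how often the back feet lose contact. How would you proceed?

Count those events, but do not label them errors. In mice, healthy climbers sometimes hang from the forelimbs alone, while uncoordinated animals with adequate strength keep their rear feet on the wire. If rats behave similarly, an error count would make your drug appear to improve coordination. The mouse evidence is itself sparse, so the direction needs testing in your rats.

Give treatment-masked videos to a scorer. Have them log rear-foot releases with the front grip intact, keeping these apart from failed reaches and slips that end the hang. They should also count and time stationary spells. Pilot a lower limit of roughly one second and then hold it constant, as many spells may be shorter than three. Convert to rates wherever hanging durations are unequal.

The working prediction is that impairment brings fewer releases and more stillness. Within each treatment arm, use Spearman correlation to compare both with beam faults. If the rats that release most also stumble most or drop soonest, reconsider the releases as lost grip.

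Finally, inspect open field activity. A drowsy or less exploratory rat could show the same pattern, so the footage alone cannot establish ataxia.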